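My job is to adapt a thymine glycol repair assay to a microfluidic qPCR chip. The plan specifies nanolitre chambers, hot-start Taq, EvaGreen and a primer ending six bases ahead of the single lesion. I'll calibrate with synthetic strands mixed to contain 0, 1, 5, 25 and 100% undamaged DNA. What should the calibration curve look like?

The low end of this curve assumes that the negative material stays silent. When it is merely copied less readily, it contributes a signal of its own, and diluting the positive material eventually stops making much difference.

My negative material is the glycol strand, which Taq can occasionally read through. If the chip behaves like a tube, the five standards should read roughly 6, 7, 11, 30 and 100%. The bottom two would be inseparable, and I might blame the small chambers for a limit set by the primer.

What helps in conventional qPCR is advancing the primer until it covers the lesion with an A and has one further base at its 3′ end. That yields five to six cycles between damaged and undamaged templates, possibly through distortion of that last pair. It needs non-proofreading Taq, so I mustn't substitute a high-fidelity mix, which would leave about one.

Whether this carries over to the chip needs checking. I'll give the first run to pure templates and primers ending at −1, 0, +1 and +2. If +1 brings my zero down towards 2% while the undamaged strand amplifies well, I'll calibrate with that.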